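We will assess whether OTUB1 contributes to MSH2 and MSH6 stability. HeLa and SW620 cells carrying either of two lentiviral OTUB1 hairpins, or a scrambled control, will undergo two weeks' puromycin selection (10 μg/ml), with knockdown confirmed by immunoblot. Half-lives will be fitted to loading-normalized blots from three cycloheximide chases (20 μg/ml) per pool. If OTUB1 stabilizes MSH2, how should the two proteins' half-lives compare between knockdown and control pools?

I start with newly made MSH2, which pairs with MSH6 or MSH3. MSH6 depends strongly on that pairing for its stability, so if OTUB1 loss speeds MSH2 destruction, MSH6 should either go with it or be stranded and degraded. MSH6 that never finds a partner may disappear before my chase begins, leaving a lower starting band. That could understate its instability, but the surviving dimers would still be losing MSH2 faster.

Could the hairpins send either protein to degradation through another target? A scrambled control can't exclude that, but two different sequences would have to produce the same accidental effect in two cell lines. If they agree, I consider that unlikely, and a hairpin-resistant rescue would strengthen the attribution.

Next, cycloheximide stops replenishment, so what remains should reach the blot, provided I use whole-cell lysates that include the chromatin-bound fraction. These proteins are fairly long-lived, and controls may not fall by half before the drug becomes toxic. That limits the precision of the fit but shouldn't reverse the comparison. I would normalize each curve to its own time zero and report a lower bound wherever decay is slight.

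If OTUB1 stabilizes MSH2, I expect a shorter MSH2 half-life with both hairpins than with the scrambled control, in both HeLa and SW620. MSH6 should also have a shorter half-life, though not necessarily by the same factor, and both will probably start at lower levels. The MSH6 change would be expected from losing its partner and would not show that OTUB1 acts on it directly.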